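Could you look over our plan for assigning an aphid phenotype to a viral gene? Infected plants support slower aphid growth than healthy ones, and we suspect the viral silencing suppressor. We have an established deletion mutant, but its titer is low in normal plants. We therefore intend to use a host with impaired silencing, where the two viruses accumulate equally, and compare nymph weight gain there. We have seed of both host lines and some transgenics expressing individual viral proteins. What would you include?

Build the experiment around why the aphids grow slowly. Deterrence and toxicity both lower weight gain, and your host mutation could swap one for the other. Similar weights would neither clear the gene nor show that the mutant is a fair substitute for normal plants.

1. Run mock, intact and deletion treatments in each host line, and verify titers. Intact virus in normal plants is your reference.
2. Weigh at least 24 day-old nymphs per treatment, let them feed for five days, and reweigh. Calculate relative growth rate as (ln final weight − ln initial weight)/days.
3. Move every group, mocks included, onto healthy wild-type plants for a second interval. Judge recovery by growth rate against transferred mocks from the same line, since recovered aphids may still be smaller.
4. Record electrical penetration graphs for 12 hours from about 15 other adults per treatment. Compare phloem ingestion time with the matching mock overall and in each half, as differences can appear late.
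5. Classify each treatment that slows growth. Reduced ingestion with recovery indicates deterrence, while normal or greater ingestion without recovery indicates toxicity. Everything else is ambiguous, including recovery in aphids that fed well.
6. Measure any candidate deterrent, and see whether resistance vanishes in plants unable to make it.

The deciding step is to compare each classification with the reference. If the deletion virus reproduces it at restored titer, the gene is not needed as a trigger, although it may contribute through accumulation. If intact virus produces another mechanism only in the mutant, that is a latent activity which does not account for normal infection.

Then test your transgenics singly and in pairs, because one viral protein can cancel another's effect. Include any overlapping protein that the deletion truncates.

The evidence for such switching is narrow, and effects vary with virus strain, so establish each mechanism in your own material. Toxicity will remain an inference, and these assays do not measure transmission.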